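A bleached spot that never recovers is easily misread as proof that the bonds between two adhering membranes cannot move. Bleaching, however, tests only whether fluorescent bonds wander unaided. When an osmotic shock forces blisters between the membranes, the same bonds are driven aside intact.

Some mouse intestinal T cells are similarly misjudged. A routine stimulus draws almost no interferon-γ from them, although they produce this immune signal if first exposed to the cytokine IL-23. The mechanisms are unrelated, but each test omits the push that brings a capability out.

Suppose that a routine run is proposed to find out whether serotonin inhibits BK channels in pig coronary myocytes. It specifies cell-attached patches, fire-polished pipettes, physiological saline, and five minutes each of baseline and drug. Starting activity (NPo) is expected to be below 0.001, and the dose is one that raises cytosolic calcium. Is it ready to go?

The quiet patch is the counterpart of the unstretched bond and the unprimed cell, and the omitted push is calcium. Serotonin supplies some, but at the wrong moment, when it could offset inhibition. A false negative is known with angiotensin II in rat renal arterioles and should be suspected here. Amend the plan so that calcium is high before the drug and throughout it:

1. Keep 1.8 mM CaCl2 in the bath. Avoid chelators, which may interrupt inhibitory signaling.
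2. After baseline, add 1 µM ionomycin and confirm a stable increase in openings.
3. Add serotonin, maintaining ionomycin, and record for at least three to five minutes.
4. Verify by imaging that serotonin raises calcium no further.
5. Calculate the fractional fall from the ionomycin plateau, and compare it with ionomycin-plus-vehicle cells.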